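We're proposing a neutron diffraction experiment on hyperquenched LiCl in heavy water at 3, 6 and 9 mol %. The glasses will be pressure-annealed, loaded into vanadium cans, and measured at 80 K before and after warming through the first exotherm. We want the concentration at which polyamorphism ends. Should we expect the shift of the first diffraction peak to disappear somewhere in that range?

That expectation assumes that a before-and-after difference vanishes when one cause of it does. If another process takes over and connects similar structures, the signal carries straight across the boundary. In densified glasses, ordinary recovery from compression is such a process.

In light water, hyperquenched LiCl near 6 mol % can retain almost the full halo shift, with an exotherm near 140 K, although it seems merely to relax. Its glass transition probably lets it expand just where water would transform. So I'd expect shifts at 3 and 6, and quite possibly 9 mol %, tempting you to set the limit too high. Results aren't consistent across laboratories, and deuteration may move both temperatures and boundary, so verify this on your own samples.

The thing to watch disappear is the dense glass's separate, lower glass transition. Before the beamtime, scan each composition, plus pure heavy water and a concentrated reference, at 30 K/min to just beyond the exotherm. Anneal for 30 minutes, starting with the light-water value of 128 K, then cool and rescan. In light water, polyamorphic samples first soften near 120 K, while relaxing ones show the reference's large step near 140 K in both scans. Finding that step in the rescan alone is not diagnostic.

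Then request short diffraction runs about every 2 K through the change, to distinguish coexisting peaks from steady drift. Broad peaks can hide coexistence, so quote a boundary only where these runs and the calorimetry agree.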